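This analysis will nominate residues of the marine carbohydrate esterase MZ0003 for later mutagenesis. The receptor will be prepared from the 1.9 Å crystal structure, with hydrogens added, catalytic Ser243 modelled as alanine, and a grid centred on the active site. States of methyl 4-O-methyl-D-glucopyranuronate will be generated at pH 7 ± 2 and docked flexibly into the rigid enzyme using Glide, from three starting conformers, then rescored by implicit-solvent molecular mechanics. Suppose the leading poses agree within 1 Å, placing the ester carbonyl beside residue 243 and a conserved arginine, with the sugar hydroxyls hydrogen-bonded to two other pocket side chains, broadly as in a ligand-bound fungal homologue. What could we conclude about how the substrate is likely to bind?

The poses would suggest productive binding, with the ester positioned for attack by Ser243, the arginine probably stabilising the developing oxyanion, and two side chains orienting the sugar. Could the alanine substitution have created that fit? It removes just one oxygen, allowing close approach where the nucleophile would attack. Restoring it might shift the carbonyl slightly, but is unlikely to reorient a sugar anchored by separate hydrogen bonds. The fungal complex also supports this orientation independently of the docking. The straightforward reading therefore holds: this is the likely binding mode, and the arginine and both sugar-binding residues should go forward for mutagenesis, with S243A as the inactive control.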